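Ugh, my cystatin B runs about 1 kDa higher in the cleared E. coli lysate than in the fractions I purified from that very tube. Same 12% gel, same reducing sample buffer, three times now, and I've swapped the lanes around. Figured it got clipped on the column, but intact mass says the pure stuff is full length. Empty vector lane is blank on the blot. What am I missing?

Most likely nothing is wrong with your protein, and the lysate is slowing it. Mobility depends on the rest of the sample too, so the fair reference is purified protein mixed into lysate. Cystatin B is only about 11 kDa, so on a 12% Tris-glycine gel it sits near the front, where salt, detergent, lipid and abundant small proteins, including any added lysozyme, can disturb migration. It's hard to say which would be responsible, or how large a shift to expect on your gel.

To check, blot these side by side with similar amounts of cystatin B:

1. Run purified protein alone to mark the unshifted position.
2. Run purified protein mixed into empty vector lysate at your usual load, combining them before adding sample buffer. If it moves up, the lysate is responsible.
3. Run the expressing lysate alone.
4. Run that lysate mixed with purified protein. One band supports a single species, while a doublet suggests a real difference.

If the spiked protein lines up with your lysate band, trust the intact mass and carry on, keeping that spiked lane as your reference on future blots. For a tidier figure, try loading five to ten times less lysate, or acetone precipitating it, and use a Tricine or Bis-Tris/MES gel, which resolves this range much better.

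If you do get a doublet, repeat with fresh 100 mM DTT in case the lysate sample is incompletely reduced. Should it persist, blot the flow-through for a larger form that the column missed, and check that the mass you matched includes the entire tag.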